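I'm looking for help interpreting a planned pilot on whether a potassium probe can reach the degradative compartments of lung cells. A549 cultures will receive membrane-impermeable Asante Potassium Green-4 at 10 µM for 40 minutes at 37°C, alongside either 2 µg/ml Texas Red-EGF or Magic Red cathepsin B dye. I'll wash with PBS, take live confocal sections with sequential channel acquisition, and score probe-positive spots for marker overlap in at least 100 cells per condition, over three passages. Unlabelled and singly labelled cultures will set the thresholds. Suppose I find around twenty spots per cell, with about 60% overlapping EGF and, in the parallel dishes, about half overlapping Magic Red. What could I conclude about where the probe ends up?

A membrane-impermeable dye should enter with the fluid taken up by endocytosis, and 40 minutes at 37°C is enough for some to reach late endosomes and lysosomes. EGF marks the route towards degradation, while Magic Red marks compartments with active cathepsin B.

Could the spots just be surface-bound dye, or dye that entered another way? Washing and confocal sectioning limit the surface contribution, and leakage into the cytosol would give mainly diffuse fluorescence. Neither would plausibly put half the spots on discrete, protease-active organelles. Your sequential acquisition and single-label controls also address bleed-through.

The two percentages come from separate dishes and the markers label overlapping populations, so they should not be added. Incomplete overlap is expected, since continuous uptake leaves some probe in earlier vesicles.

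You could conclude that the probe enters the endocytic pathway of A549 cells and reaches degradative compartments within 40 minutes, with about half of the detectable spots in cathepsin B-active late endosomes or lysosomes. That would be a successful pilot.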